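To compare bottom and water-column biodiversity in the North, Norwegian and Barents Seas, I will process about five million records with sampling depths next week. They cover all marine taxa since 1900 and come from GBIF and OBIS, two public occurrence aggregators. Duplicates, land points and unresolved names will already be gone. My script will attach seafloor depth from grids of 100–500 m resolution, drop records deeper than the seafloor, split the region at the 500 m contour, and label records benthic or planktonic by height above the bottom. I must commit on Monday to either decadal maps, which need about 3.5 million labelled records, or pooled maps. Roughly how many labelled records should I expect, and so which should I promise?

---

Decadal maps need 70% of the five million records to survive, so we can afford to lose 1.5 million. Splitting at 500 m only sorts records, and labelling loses none provided every height gets a class. Missing grid values along coasts and fjords might cost a few percent, say 150,000, which would not decide the matter.

Dropping records deeper than the seafloor sounds equally minor, and for plankton it is, since a sample at 20 m over a 200 m bottom survives any plausible grid error. A grab or bottom trawl, however, has a true clearance of zero. Its recorded depth and the gridded depth are two imperfect measurements of the same surface. Tides contribute a metre or two, a 2% slope across a 250 m cell spans five metres, and older positions can be kilometres out. With errors in either direction, about half of valid bottom records will appear to lie underground, though reported losses from this filter differ between studies. Finer grids hardly help, because a strict cutoff responds to the sign of the error, however small it is.

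The total therefore depends on how many records come from the bottom. These seas are heavily covered by trawl surveys and grab monitoring, with each sample producing tens of species records, so I would guess half to two thirds. Losing half of those removes 1.25 to 1.7 million, leaving about 3.2 to 3.6 million after coastal gaps. A bottom share of 30% would leave around four million, while 80% would leave under three. The loss would also fall almost entirely on one side of our biodiversity comparison.

We should expect roughly 3.3 million labelled records, plausibly 2.5 to 4 million, and promise pooled maps on Monday. I think missing the decadal threshold is somewhat more likely than not with this script. Before running it, we should allow records slightly below the gridded bottom to count as benthic, using perhaps 10 m or 10% of depth, whichever is larger, which may make decadal maps achievable later.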